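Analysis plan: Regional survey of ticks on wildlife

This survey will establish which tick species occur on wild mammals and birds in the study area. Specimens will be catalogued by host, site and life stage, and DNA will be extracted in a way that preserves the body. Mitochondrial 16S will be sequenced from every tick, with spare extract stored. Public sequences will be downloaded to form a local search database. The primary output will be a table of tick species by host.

**Rationale.** No assignment will be made until the database has been audited. A wrongly named record, even a complete mitogenome, can match perfectly and pass any identity threshold. If the true species is unrepresented, the result will also appear unambiguous.

**Coverage.** We will tabulate all species plausible for these hosts and this region, with their synonyms, against the references available for 16S and COI. We will seek several independent sequences per species, preferably from morphologically identified vouchers. Gaps will be filled by sequencing our own vouchers, and any remaining gaps will be reported.

**Reference placement.** This is the principal safeguard. References and queries will be aligned over the exact amplified region, and a bootstrapped maximum-likelihood tree will be estimated for each marker. Every reference, including each segment extracted from a mitogenome, must cluster with independently identified members of its species. Those grouping with another species or falling far outside their own will be excluded pending verification.

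**Thresholds.** Pairwise distance will equal the number of differing sites divided by the number compared. Cutoffs will lie in the gap between intraspecific and interspecific distances among verified records.

**Assignment.** Each query will be compared with all other records carrying its best hit's name. An isolated perfect match will trigger review of that record. Species names will require agreement among 16S, morphology and COI, which draws on different reference records. Other specimens will be named provisionally and retained. Conflicts with host or morphology will prompt investigation of both the reference and contamination.

**Validation and limits.** Because the prevalence of faulty references is uncertain, the finished database will be tested on known specimens withheld from its construction. Exclusion will not be treated as proof of misidentification, since assembly faults and real lineages can also produce outliers. Suspected hybrids and species sharing mitochondria will require nuclear markers.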